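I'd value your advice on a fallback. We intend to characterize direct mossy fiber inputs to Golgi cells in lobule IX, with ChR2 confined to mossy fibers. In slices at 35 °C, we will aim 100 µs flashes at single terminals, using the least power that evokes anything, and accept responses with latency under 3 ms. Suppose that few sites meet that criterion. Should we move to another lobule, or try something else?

Many would fear that the light is exciting granule cells directly, but they carry no ChR2 in your preparation.

Consider instead that you are classifying responses by their timing while giving the weakest effective stimulus. Anything driven slowly toward threshold tends to respond late and at a variable moment. When the driven structure is also the release site, the size of its output may change too. The delay then tells you about the stimulation as well as the pathway.

Here, a faint photocurrent probably depolarizes the terminal sluggishly and reduces calcium entry. A direct input can then arrive around 7 ms after the flash, with considerable jitter. Your cutoff would reject it as polysynaptic, and you could abandon a well-connected lobule.

Stay with the same terminals first. Close to threshold, their successes can be both late and miniature-sized, at around 40% of the unitary current. This isn't seen consistently across laboratories, so check it by increasing energy stepwise, with 80–100 flashes per step and a search window of 10 ms or more. Follow latency, jitter, success amplitude and failures separately. A direct input that was underdriven should settle near 1–2 ms latency and 0.1–0.2 ms jitter as its amplitude levels off.

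Apply your cutoff and measure strength at the lowest energy on each terminal's plateau. Let a spot of about 10 µm do the isolating, and make sure that moving it by roughly its own width abolishes the response at that energy.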